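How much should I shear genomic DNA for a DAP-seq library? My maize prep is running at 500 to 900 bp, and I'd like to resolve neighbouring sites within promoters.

Aim for about 200 bp before adapter ligation, with most fragments between 150 and 300 bp. At 500 to 900 bp you would still get peaks, but neighbouring promoter sites would merge. Going much below 150 bp costs unique mapping in a genome as repetitive as maize.

You can simply reshear this prep. Use the Covaris 200 bp programme for your tube and volume, or start with 10 to 15 Bioruptor cycles of 30 seconds on and 30 seconds off, kept cold. Test an aliquot on a TapeStation or 2% gel first. If adapters are already ligated, start again from genomic DNA.

Begin with about 5 µg, clean up with 1.8 volumes of AMPure beads, and remove any large tail by double-sided selection. Finished libraries should run at roughly 320 to 350 bp with full adapters. Keep the library unamplified before binding if you want to retain native methylation.

Use paired-end sequencing, include a tag-only control, and call sites with GEM, which uses motif positions to help split peaks. Expect to separate sites around 100 to 200 bp apart, depending on depth and relative strength. For closer pairs, locate the motifs within the peak and test them by gel shift, mutating each in turn.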